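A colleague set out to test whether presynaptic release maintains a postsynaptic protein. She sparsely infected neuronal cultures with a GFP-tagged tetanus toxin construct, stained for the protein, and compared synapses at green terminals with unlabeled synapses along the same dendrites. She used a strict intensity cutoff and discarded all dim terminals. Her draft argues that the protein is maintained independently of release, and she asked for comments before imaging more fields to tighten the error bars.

Using unlabeled neighbors as controls is the customary approach, but it assumes that a terminal without GFP is free of toxin. Tetanus toxin is an enzyme, and expression too weak to see can still cleave VAMP2. Many of her controls could therefore be silent. Discarding dim terminals cannot remove those with no signal at all.

With a silent fraction f among controls, she would observe about (1 − f) of the true difference. If half were silent, half the effect would vanish. More fields would only make that biased estimate more precise. Her conclusion may be right, but it remains untested until she measures f or changes the controls. I recommend the following.

1. Infect sister cultures on one day with either the toxin virus or a matched reporter-only virus, at similarly sparse levels. This is the essential change, because it supplies controls that never encountered toxin.
2. Measure only synapses with unmistakably green terminals in both groups. Any viral preference for certain neurons then applies to both.
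3. Choose receiving cells without GFP in the soma or dendrites, to reduce the risk of postsynaptic toxin.
4. Average by coverslip and compare treatments with culture preparation as a block.
5. Confirm that green toxin terminals fail to load FM dye upon depolarization. A developmental claim would also need this check before synapses form.
6. Stain spare coverslips for bassoon and uncleaved VAMP2, picking terminals with VAMP2 hidden. Find the fraction lacking VAMP2 among nongreen terminals in toxin cultures (q), green terminals there (s), and terminals in toxin-free cultures (b). Then f ≈ (q − b)/(s − b).

Support for this concern is qualitative and limited to one culture system, so her own f should decide whether the existing data are usable. She should also compare network activity between groups, and avoid claiming synapse specificity from separate cultures alone.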